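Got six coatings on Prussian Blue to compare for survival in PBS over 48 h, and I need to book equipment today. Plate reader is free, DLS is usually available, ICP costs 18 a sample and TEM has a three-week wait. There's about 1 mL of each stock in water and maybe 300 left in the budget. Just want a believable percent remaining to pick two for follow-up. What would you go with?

Book the plate reader. Dilute each stock into PBS and into water, in triplicate, to an absorbance near 0.8 at 700 nm. Read an aliquot of each within a minute of mixing. Incubate in capped tubes at your application temperature, then mix and read aliquots at 4, 24 and 48 h.

Report blanked absorbance as a percentage of each tube's own first reading, keeping water as a separate stability control. Moving to pH 7.4 reversibly shifts and lowers the band within seconds, so a water reference would count intact particles as lost.

Aggregation also changes absorbance, so take full spectra and add DLS at 0 and 48 h. Pick the two that best keep both colour and size.

Skip TEM, and save ICP for a tie. Iron from degraded particles can precipitate in phosphate, so dissolved iron may understate the damage anyway.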